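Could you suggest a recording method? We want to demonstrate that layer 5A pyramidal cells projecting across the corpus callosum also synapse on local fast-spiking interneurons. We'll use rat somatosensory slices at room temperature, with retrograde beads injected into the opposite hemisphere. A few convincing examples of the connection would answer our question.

Tracer spilling onto local cells is the usual worry, but your injection is a hemisphere away.

The obvious method, paired whole-cell recording, exchanges the contents of the cells under study, and a probe that reaches working machinery can reset its output. Here, dialysing the pyramidal cell appears to increase release even without chelator, nearly doubling responses over 20–30 minutes. Anyone reporting native strength from late sweeps would overestimate it.

You are asking only whether the synapse exists. Your responses may well grow, but increased release can't supply a connection where there is none.

Patch a bead-labelled pyramidal cell and a nearby interneuron whole-cell with your ordinary gluconate solution. Confirm fast spiking with current steps, evoke single pyramidal spikes, and average a few dozen sweeps, looking for a response at a short, consistent latency. You can start straight after break-in.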